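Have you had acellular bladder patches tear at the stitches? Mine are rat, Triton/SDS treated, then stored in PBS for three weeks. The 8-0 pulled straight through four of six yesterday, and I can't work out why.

I haven't sutured any myself, but my best bet is the three weeks in PBS, where residual proteases or unnoticed contamination can weaken the matrix. Culture the storage buffer, and use the next patches within a week, kept sterile at 4°C.

Otherwise, suspect processing damage or fine thread cutting through shallow bites. If you perfuse through the lumen, cut off the apex so it drains freely, since keeping the bladder filled can thin the wall and strip collagen. Compare stored, freshly processed and native bladder by hanging a tube from an 8-0 loop and adding water until it tears out. If only stored patches are weak, it's storage. If fresh ones are too, fix any drainage problem first, then try halving the SDS exposure, checking that DNA still clears. If all three match, look at technique.

For the next surgery, use a taper needle, 1.5 to 2 mm bites and minimal tension, and test an offcut before anesthetizing the rat.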